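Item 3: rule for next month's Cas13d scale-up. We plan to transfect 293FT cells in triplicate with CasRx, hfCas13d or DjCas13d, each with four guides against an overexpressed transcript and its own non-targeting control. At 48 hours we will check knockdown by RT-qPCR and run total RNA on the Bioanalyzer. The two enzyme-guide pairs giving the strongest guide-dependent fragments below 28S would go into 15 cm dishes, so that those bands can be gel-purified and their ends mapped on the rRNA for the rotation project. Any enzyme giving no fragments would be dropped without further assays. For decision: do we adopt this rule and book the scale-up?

Once transfected, a cell makes the enzyme, the guide and abundant target. Target binding activates the nuclease, which can then cut exposed RNA on nearby ribosomes. By 48 hours, some of the worst affected cells may have detached and be lost with the medium, so a very active pair could be underestimated. However, the larger dishes will be subject to the same loss, and the project needs pairs that leave recoverable fragments at harvest. The screen measures exactly that.

During harvest and extraction, the RNA could be nicked through handling, but ordinary denaturing lysis stops nucleases quickly, and handling damage should also appear in each enzyme's non-targeting control. Triplicates make a single degraded preparation unlikely to win. Some guide-dependent cuts might come from cellular nucleases responding to stress. That would affect how the mapped ends are interpreted, but the ends must first be obtained, and the rule does not assign a mechanism.

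An enzyme giving no bands might be poorly expressed, poorly guided or simply more selective. The knockdown measurement partly separates those possibilities, and none of them would give the student a band to excise. Dropping it makes no claim that it lacks collateral activity, so further assays would not alter the choice. For the winners, a fragment visible in the small amount loaded on a Bioanalyzer should be plentiful in RNA from a 15 cm dish, even allowing for somewhat poorer transfection and losses from the gel.

Adopt the rule as written and book the scale-up.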